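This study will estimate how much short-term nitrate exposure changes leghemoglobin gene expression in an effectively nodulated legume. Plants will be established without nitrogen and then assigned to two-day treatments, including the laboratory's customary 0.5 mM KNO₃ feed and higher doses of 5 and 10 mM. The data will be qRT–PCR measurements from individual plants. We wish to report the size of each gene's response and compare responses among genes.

The reference will be an additional group maintained at 0 mM nitrate. The customary feed will be analyzed as a treatment, because two days at that dose can repress leghemoglobin transcripts in Lotus japonicus MG-20 raised without nitrate. Other legumes may differ, but any similar repression would shrink estimates made against that feed and could distort comparisons among genes. We will measure this directly and apply no borrowed correction.

All groups, including a 10 mM KCl salt control, will be sampled at equal age. After confirming amplification efficiencies near 100%, we will calculate the following for each gene:

ΔCt = target Ct − mean Ct of two stable reference genes

ΔΔCt = mean ΔCt of the treatment − mean ΔCt at 0 mM

Relative expression = 2^(−ΔΔCt)

Confidence intervals will be calculated on the Ct scale, with plants as replicates. Any secondary contrast against 0.5 mM will be described as low versus high nitrate. Conclusions about the size of the transcript response, and which gene responds most, will rest on the contrasts against 0 mM.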